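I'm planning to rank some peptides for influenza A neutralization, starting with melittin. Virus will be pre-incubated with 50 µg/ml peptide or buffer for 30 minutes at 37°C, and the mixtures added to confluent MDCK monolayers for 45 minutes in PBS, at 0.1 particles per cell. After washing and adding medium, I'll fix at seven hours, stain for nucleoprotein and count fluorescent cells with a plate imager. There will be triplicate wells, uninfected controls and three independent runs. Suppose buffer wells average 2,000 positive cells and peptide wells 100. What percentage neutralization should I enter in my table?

We start with the arithmetic: 100 against 2,000 is a 95% drop. Now suppose that entry proves wrong, although the buffer wells infected nicely and the uninfected wells stayed dark. Which step could those controls miss? Neither tells us what melittin does to the cells, and we transfer the peptide onto them along with the virus.

How large is that exposure? Melittin is about 2,850 Da, so 50 µg/ml is roughly 18 µM. It typically lyses mammalian cells at low micromolar concentrations, and we give it 45 minutes in PBS with no serum to bind it. The small viral inoculum will absorb little, and washing won't reverse the damage. Dead or detached cells make no nucleoprotein, so we should expect enough injury to explain the entire drop. Melittin may also disrupt the viral envelope, but this count can't separate the two effects.

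So we enter no percentage, and record “not determinable, probable cytotoxicity; 95% fewer positive cells.” We then run peptide-only wells under identical conditions, measuring viability and total nuclei. For the ranking, we either use nontoxic concentrations or treat concentrated virus and dilute or remove the peptide before infection, confirming that the residual dose alone doesn't reduce infection.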